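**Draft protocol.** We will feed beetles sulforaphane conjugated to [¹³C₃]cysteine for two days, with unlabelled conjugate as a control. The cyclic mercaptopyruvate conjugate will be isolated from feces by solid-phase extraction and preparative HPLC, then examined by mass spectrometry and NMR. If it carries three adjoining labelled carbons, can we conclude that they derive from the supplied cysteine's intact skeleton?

**Comments.** A long preparation lets molecules change before anyone sees them. In binding assays, a shortened protein can decay during incubation and so pass for a poor binder. Here, a 4-amino analogue, one dalton lighter, spontaneously becomes your compound during purification, which inflates recovery and would undermine a claim of transamination.

To mislead you, however, that conversion would have to alter what you are tracing. It replaces an amino group with a hydroxyl and leaves every carbon in place. Your question concerns only carbon, so the answer is the same whether the compound forms in the beetle or on the column.

1. Purify as drafted.
2. Confirm the three-dalton gain against the control, and the adjoining labels by NMR.
3. If both appear, conclude that the isolated compound inherits cysteine's carbon skeleton.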